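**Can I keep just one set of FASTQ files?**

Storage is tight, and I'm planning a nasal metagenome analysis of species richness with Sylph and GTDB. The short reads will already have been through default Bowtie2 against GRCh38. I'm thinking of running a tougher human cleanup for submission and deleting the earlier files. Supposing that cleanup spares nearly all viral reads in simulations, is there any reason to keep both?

Yes. Sparing viral reads does not mean sparing bacterial richness. With your setup, expect very-sensitive-local, unpaired refiltering to shrink each sample's species list to roughly a third, with hardly any change in overall composition. That might reflect lost bacterial reads or the removal of false hits from human ones, and the question is unresolved.

For submission, do use Bowtie2 `--very-sensitive-local` against T2T-CHM13. Pass the mates in unpaired, and keep a pair only if neither aligns.

Try it on 5 to 10 samples first, and run an identical Sylph command on the old and new files. If the lists get shorter, your first move is to map the filtered-out reads against T2T-CHM13 and a few missing species. Go with the older files for diversity only if those reads are better bacterial matches and land throughout the bacterial genomes.

Never mix the two versions in a richness comparison, and always quote the settings and reference. Hold on to the earlier files until you have made that choice.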